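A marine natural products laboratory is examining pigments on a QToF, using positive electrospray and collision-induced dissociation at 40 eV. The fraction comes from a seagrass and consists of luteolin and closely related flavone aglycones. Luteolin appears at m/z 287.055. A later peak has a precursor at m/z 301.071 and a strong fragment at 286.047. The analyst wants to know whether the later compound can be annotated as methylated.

A neutral loss records which atoms departed from an ion. It identifies a substituent only when the skeleton is unlikely to supply those same atoms. That condition fails for pyrroloiminoquinones, whose core apparently rearranges near 40 eV and releases •CH₃ and CH₄ even without a methyl group.

These pigments are flavones, so that core is absent and the ordinary reasoning applies.

Collisions put energy into the protonated molecule. In a methoxyflavone, the bond between oxygen and methyl breaks readily, because the aromatic system stabilizes the remaining radical. Luteolin has no such bond and fragments mainly by ring cleavage and losses of water and CO. It follows that a methyl ether should stand out through a strong fragment 15.0235 Da below its precursor.

Here, 301.071 − 286.047 = 15.024 Da, as predicted. Replacing hydrogen with methyl should also add 14.0157 Da to the parent, and 301.071 − 287.055 = 14.016 Da.

The analyst can read the methyl loss as usual and report a putative luteolin methyl ether. Identifying the positional isomer requires standards or NMR.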